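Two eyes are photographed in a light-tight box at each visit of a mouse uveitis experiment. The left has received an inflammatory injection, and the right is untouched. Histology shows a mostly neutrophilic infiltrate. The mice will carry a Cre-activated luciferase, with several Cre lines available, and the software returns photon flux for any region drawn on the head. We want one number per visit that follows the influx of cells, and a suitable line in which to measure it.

Let S be the light from the infiltrate, B the background over either eye, and K the background over head fur. Let g be a factor shared within a session, reflecting such things as luciferin delivery. In a simple model, the measured fluxes are as follows.

Inflamed eye: I = g(B + S)

Fellow eye: C = gB

Fur: F = gK

Dividing I by its baseline gives (g/g₀)(1 + S/B), where g₀ is the baseline factor. Any general brightening thus masquerades as inflammation. Subtracting C removes B, and dividing by F removes g:

D = (I − C)/F = S/K.

Subtraction does not remove noise, however. Repeat exposures vary by roughly 15–20%, so when B greatly exceeds S, the difference disappears into the scatter. The driver sets both terms, which makes S relative to B in the intact mouse the deciding criterion. Cell abundance and specificity among leukocytes do not establish that ratio.

In practice, this means choosing LysM-Cre. S100A8-Cre can leave I and C indistinguishable in neutrophil-rich disease. Its luminous skin may raise B, or neutrophil products may impair luciferase and lower S, but neither explanation has been tested.

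The procedure follows from these terms.

1. Preserve S by using albino mice and dilating with phenylephrine. Limit stray light by shielding the ears and snout.
2. Remove animals whose baseline ocular flux lies beyond two standard deviations of their genotype's mean.
3. Steady g with one aliquoted luciferin batch, injected ten minutes beforehand.
4. Reduce scatter by averaging three or four exposures, initially three minutes each, then compute D.
5. Because the ranking is weakly established, require a pilot in which D surpasses baseline and shams and tracks flow cytometry, with disease verified by optical coherence tomography.
6. If D stays flat, image cleaned, excised globes. Contrast restored by excision implicates B.

Here S includes periocular myeloid cells, and D has no calibration to cell counts. Measure the neutrophil proportion independently.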